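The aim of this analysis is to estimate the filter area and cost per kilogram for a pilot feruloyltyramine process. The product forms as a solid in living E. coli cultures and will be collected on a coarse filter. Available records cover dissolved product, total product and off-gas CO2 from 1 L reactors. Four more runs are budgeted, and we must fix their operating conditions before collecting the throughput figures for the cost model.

Conventional design would seed the reactors and treat lower supersaturation as evidence of better filtration. Here seeding can clog the filter without raising titer, which would inflate area and cost.

Our baseline runs will therefore nucleate unaided, through the temporary respiration dip. We will filter fresh broth on 16–40 µm sintered glass and estimate area as batch volume divided by the volume filtered per unit area in the allowed time, at matched vacuum and cake depth. Costs will use recovered dry product. Evidence on seeding is limited, so any seeded fallback must beat an unseeded control on filtration time and recovery.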